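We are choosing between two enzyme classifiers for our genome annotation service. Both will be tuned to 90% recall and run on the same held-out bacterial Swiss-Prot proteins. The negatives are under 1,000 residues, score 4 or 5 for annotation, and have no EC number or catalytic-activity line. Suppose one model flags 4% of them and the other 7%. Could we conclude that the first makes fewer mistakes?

Your negatives qualify through something their records don't say. Any group assembled that way can contain positives that were recorded elsewhere or never recognised, and a detector loses marks for each one it finds.

Here those would be enzymes whose activity appears only in a name, a family or a Gene Ontology term. They tend to raise both rates, but not necessarily equally. Matching recall doesn't fix that, since a model trained on similar mislabels may have learned to overlook them. You could end up rejecting the better enzyme finder.

Empty EC and catalytic-activity fields don't establish that a protein is a nonenzyme, even in a high-scoring entry. With both models' predictions hidden, use the other annotations to grade every negative as enzyme, likely enzyme, uncertain or supported nonenzyme. Then compare the models' mean probabilities and fractions flagged within each grade. If the gap persists among supported nonenzymes, with and without the uncertain group, the first model probably does make fewer false calls. If it lies mainly in the two enzyme grades, the second may be your better choice.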